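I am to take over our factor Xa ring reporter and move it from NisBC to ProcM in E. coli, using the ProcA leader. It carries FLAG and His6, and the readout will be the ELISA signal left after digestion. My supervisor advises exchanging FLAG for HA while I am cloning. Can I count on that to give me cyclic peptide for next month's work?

Yes, I can expect detectable cyclization, but I cannot count on all the peptide closing. With ProcM, this reporter gives no protease-resistant product while it carries FLAG, even with the correct leader. Exchanging FLAG for HA brings resistance up to a detectable level. Its good behaviour with NisBC is therefore no reason to keep the old tag. I will order the HA/His6 version now, measure resistance as 100 times the digested signal over the mock-digested signal, and plan next month's quantities around that figure.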